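Can a cell lose half its strength and look normal? Platelets spread on glass can. Mildly inhibiting their motor protein, myosin, sharply cuts their pull while barely altering their shape, probably because building that shape takes little motor activity. An undemanding outcome says little about how much capacity remains.

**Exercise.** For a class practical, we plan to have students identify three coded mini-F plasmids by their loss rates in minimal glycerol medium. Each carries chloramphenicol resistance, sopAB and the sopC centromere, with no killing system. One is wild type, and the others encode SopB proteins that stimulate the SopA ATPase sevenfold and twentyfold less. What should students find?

**Solution.** Here too, a final outcome stands in for an activity: stability corresponds to shape, and ATPase stimulation to force. With the genes beside their centromere, the milder mutant is almost fully stable and the other is lost only about six times faster than wild type. Students could call all three normal.

For unsettled reasons, separating genes from centromere raises these effects to hundreds-fold or a thousandfold. Also provide strains with each operon on a compatible low-copy vector, alongside a test plasmid retaining sopC without partition or killing genes. Confirm that wild type fully stabilizes it, then have students measure loss while selecting only for the supply vector.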